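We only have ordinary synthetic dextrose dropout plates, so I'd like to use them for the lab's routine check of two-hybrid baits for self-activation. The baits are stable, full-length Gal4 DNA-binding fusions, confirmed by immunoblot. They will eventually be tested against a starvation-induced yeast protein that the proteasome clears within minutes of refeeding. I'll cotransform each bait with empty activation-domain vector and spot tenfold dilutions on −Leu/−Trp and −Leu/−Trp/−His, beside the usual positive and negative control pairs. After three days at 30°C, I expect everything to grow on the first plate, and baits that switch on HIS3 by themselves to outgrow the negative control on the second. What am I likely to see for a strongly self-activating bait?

The outcome depends on whether a bait alone can drive enough HIS3 expression to support growth without histidine. A strongly self-activating fusion binds the Gal4 sites upstream of the reporter and recruits the transcription machinery itself. The empty activation-domain vector needs only to supply its selectable marker.

The first possible concern is the medium. Dextrose represses the native galactose system, but standard Gal4 two-hybrid strains lack the endogenous Gal4 and Gal80 regulators, and the fusions are normally expressed from constitutive promoters. These reporters are designed to work on glucose dropout plates, and the positive control pair will confirm that they do so on this batch.

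The second is the starvation-induced partner, which could well be degraded on glucose-rich medium. That could matter in the later interaction test, but the partner is not among the constructs in this check, and a bait's own activating ability does not require it. The proteins that must be present are the baits, which are stable and confirmed as full-length by immunoblot.

The third is a misleading growth pattern. Leaky HIS3 expression or histidine carried over in a dense spot could allow an inactive bait to grow a little. The negative control shares that background, however, and tenfold dilutions separate a haze in the heaviest spots from sustained colony growth. Conversely, a toxic activator could grow poorly without histidine and appear inactive, but it would also grow poorly on −Leu/−Trp, so comparing the two plates exposes it. The planned controls therefore distinguish self-activation from its likely imitations, and three days at 30°C is ample for a strong signal.

A strongly self-activating bait should thus grow across the dilution series on −Leu/−Trp and nearly as far on −Leu/−Trp/−His, resembling or possibly exceeding the positive control. The negative control should grow on the first plate but show little or no growth on the second beyond the densest spots. The ordinary dextrose dropout plates are suitable, and the check should go ahead as planned.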